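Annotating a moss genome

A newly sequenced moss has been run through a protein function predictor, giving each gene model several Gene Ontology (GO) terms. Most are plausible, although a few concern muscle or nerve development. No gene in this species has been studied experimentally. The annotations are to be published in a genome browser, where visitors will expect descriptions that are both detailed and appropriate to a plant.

Predictors learn from many organisms, so conserved proteins inherit descriptions of their roles in animals. Cutting away every forbidden branch is unsafe, because some terms curated for plants descend from, or regulate, terms defined around animals.

Construct the vocabulary from evidence instead. Gather experimental terms across green plants, since a single species supplies too few. Add plant-only terms and then all ancestors, recording their sources. Examine each taxon constraint conflict separately, retaining true plant processes and rejecting annotations that look computational despite manual evidence codes. Recalculate the ancestors afterward.

Next, follow every upward path from each excluded prediction and assign the most specific allowed term. Sarcomerogenesis thus becomes actomyosin structure organization, among other terms. This preserves a cytoskeletal clue that deletion would lose and a plant GO slim would blur. Store the original, and present the replacements as hypotheses.

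Before release, account for lost experimental annotations, trace remaining animal terms, and restore valid but unannotated functions by hand. A gain in accuracy is unproven; test for it on held-out experimental annotations from other plants.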